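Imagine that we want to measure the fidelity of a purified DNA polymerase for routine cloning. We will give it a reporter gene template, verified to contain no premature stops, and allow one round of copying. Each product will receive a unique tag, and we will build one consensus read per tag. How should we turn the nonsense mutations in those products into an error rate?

Ask first whether one product could have inherited its stop from another. Among viral genomes from a single patient, matching stops can be descendants of one mutation, and scoring them all inflates the rate.

Our reaction allows no such descent. The template has no stop to pass on, no product is copied from another, and the tags distinguish the original molecules. Matching stops under different tags are therefore separate errors. We count them all, and divide by the number of tagged products to obtain nonsense errors per copy of the reporter.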